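A dark gap edged with bright, bunched gelatin should worry anyone measuring digestion by tumour cells. Cells with reduced Pyk2, a signalling enzyme, can rip their fluorescent coating, probably by tugging harder, and software counts that as digestion.

Intestinal glands in culture can also lose their footing, in buffer lacking magnesium, probably because adhesion requires it. If they leave during washing, the hormone signal falls. Both readouts depend on something staying attached that nobody was watching.

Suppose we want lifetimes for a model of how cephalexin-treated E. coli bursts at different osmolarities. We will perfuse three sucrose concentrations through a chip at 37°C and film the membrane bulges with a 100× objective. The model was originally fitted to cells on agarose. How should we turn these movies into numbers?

What must stay attached here is the bulge, with a current pulling at it. Once free, it escapes the growth that causes rupture, and lingers. Our model would attribute that extra time to osmolarity.

Even a slight current can lengthen lifetimes, probably partly for this reason. Take your zero-sucrose point in the chip, with the same drug, rate and medium switch, instead of from agarose. Image every two seconds, start timing at a radius of 0.2 μm, and check the connection in each frame. Enter detachment as a competing outcome alongside rupture, and censor bulges that leave view. At each concentration, report the fraction detached and lifetimes with and without them.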